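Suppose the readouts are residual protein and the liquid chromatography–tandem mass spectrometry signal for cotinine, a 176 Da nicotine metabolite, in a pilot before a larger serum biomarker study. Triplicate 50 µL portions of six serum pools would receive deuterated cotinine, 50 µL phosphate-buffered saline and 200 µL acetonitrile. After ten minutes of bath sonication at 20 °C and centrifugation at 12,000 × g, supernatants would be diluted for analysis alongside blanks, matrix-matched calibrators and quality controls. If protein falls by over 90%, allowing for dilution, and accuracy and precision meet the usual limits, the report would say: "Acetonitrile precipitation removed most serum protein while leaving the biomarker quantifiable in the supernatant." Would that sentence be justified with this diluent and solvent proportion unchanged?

The first concern is whether the saline weakens the precipitation too much. Although acetonitrile is at four volumes relative to serum, it is at two relative to the total aqueous sample, giving about 67% if the internal standard adds little volume. That is enough to precipitate albumin and immunoglobulins, which make up most serum protein. Each portion contains about 3.5 mg of protein in 300 µL, so the criterion allows roughly 1.2 mg/mL to remain. Small proteins and peptides that stay soluble should fall well below this, and the pilot measures the residue directly.

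Salt could matter if it split the acetonitrile and water into two layers and divided the cotinine between them. However, serum and saline together give only about 50 mM salt in the final mixture, well short of what is needed for salting out at 20 °C. The added saline roughly doubles the nonvolatile salt load and could suppress ionization, but the extract is diluted and chromatographed, and the deuterated standard should track suppression closely. Any loss of signal severe enough to prevent quantification would show in the low calibrators and quality controls.

Cotinine might also be lost with the pellet, but it is small, weakly protein-bound and very soluble in both solvents. Even a heavy smoker's serum at 500 ng/mL would supply only 25 ng, far below any solubility limit. Liquid trapped in the pellet takes analyte and internal standard together, since the standard is added before precipitation. Ten minutes of bath sonication at 20 °C is mild for such a stable molecule, and the blanks address contamination and carryover during processing and analysis.

Finally, the wording has to match the evidence. It claims that most protein was removed and that cotinine remained quantifiable, and each claim has its own measurement, with the sixfold dilution accounted for. It does not claim complete recovery, freedom from matrix effects or full validation for the larger study. Six pools in triplicate are adequate for a pilot statement of that scope.

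If the stated criteria are met, the sentence is justified. The pilot should proceed with the diluent and solvent proportion unchanged.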